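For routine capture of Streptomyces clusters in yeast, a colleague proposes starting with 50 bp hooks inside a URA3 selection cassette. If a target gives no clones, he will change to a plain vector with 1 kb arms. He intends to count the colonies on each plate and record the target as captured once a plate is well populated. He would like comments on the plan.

A crowded plate could be recorded as a success while holding almost nothing but empty vector. Long arms alone do capture some clusters, but for difficult Streptomyces targets that short hooks miss, they give few or no correct clones.

His fallback should keep the counter-selection and put the 1 kb arms around the entire ADH1 promoter–URA3 cassette. Most clones are then correct. The arms have to go outside because the promoter tolerates only about 130 bp between itself and the gene.

He should take both arms from one genomic restriction fragment, preserve their order and orientation, and use a backbone with no additional URA3. He should then linearize at a unique site in the short promoter–gene linker and transform URA3-deficient spheroplasts with vector and digested genomic DNA. On plates selecting for the backbone and containing 5-FOA, simple rejoining is fatal, but replacement of the cassette by the cluster is not.

Some survivors will still be wrong. I would approve the plan with this fallback, and with success scored by PCR of both ends and the middle.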